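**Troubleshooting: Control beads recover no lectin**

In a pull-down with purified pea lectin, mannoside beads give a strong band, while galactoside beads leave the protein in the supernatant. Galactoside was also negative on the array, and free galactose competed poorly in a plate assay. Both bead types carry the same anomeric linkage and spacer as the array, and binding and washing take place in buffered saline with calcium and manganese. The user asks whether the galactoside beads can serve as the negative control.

Yes, they can. Negative array and competition results can mislead when you extend them to a free sugar, because both overlook separate pockets that bury the anomeric hydroxyl. Here the control galactose is tethered just as it was on the array, so it could not enter such a pocket even if one existed. The empty lane is the expected result, and no solution affinity measurement is needed.

Use equal bead volumes, protein inputs and washes, and compare the lanes as usual. Report that the lectin binds the immobilised mannoside and shows no detectable binding to the immobilised galactoside.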